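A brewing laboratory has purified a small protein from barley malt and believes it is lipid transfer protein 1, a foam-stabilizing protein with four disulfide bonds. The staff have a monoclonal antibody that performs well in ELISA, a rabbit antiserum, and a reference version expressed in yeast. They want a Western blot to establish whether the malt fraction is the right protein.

Blot the malt protein itself both with 75 mM DTT and without, in well-separated lanes. This follows from how bands arise: signal requires protein on the membrane and a recognizable epitope. Recognition can depend on both source and reduction, so neither ELISA nor the yeast reference settles the conditions. Monoclonal 1C4, for instance, can miss unreduced roasted-peanut Ara h 2 while detecting its recombinant counterpart. Other antibodies need intact disulfides, and yours is untested. Confirm presence with Coomassie and the antiserum, then keep whichever condition reveals the malt protein.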